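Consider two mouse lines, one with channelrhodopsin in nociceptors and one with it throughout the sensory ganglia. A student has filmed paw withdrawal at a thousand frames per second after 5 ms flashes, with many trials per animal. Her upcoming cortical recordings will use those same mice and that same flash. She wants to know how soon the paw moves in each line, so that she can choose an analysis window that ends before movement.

A hasty average would put the end of her window too late. Flash-evoked withdrawals can form fast and slow clusters, and the mean may land between them, after many paws have already moved.

Does she also need slowly rising light? That matters when someone takes similar flash responses to mean that two lines behave alike in general. Sudden light synchronizes afferents, whereas a ramp can uncover differences in typical latency and in each animal's consistency. But look at what she will deliver during recording: the very flash she has already tested. Nothing is being extrapolated to another time course, and a ramp latency would tell her nothing about this window.

So she proceeds with her pulse data. She plots the histogram, splits any two clusters at the trough, often near 75 ms, and reports their proportions and latencies for each mouse. Then she ends the window a little before the earliest genuine movements in either line. For millisecond reflex timing, the brief pulse is the right stimulus.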